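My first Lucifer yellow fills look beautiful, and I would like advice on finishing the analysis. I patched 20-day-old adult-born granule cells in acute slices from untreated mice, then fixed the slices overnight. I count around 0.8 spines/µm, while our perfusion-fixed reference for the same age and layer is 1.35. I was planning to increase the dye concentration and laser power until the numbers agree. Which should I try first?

Neither is likely to close the gap. Immature granule cells can show roughly 45% lower density after slicing, patching and fixation, and low counts in bright fills point toward the preparation. Extra light cannot reveal absent spines. A provisional expectation is 1.35 × 0.56, or about 0.76 spines/µm, which is close to your count. Support for that multiplier is limited, so standardize your handling and calculate your own as filled mean divided by perfused mean. Keep the datasets apart, and express future treatment effects as ratios to identically filled controls.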